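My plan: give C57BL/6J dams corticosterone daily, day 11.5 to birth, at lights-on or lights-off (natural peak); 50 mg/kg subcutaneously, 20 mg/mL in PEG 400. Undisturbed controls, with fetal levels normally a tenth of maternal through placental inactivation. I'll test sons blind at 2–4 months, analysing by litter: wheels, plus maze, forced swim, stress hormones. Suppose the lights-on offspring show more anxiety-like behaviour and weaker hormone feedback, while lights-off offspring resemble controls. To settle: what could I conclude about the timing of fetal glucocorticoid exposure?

My first question is whether equal injections mean equal fetal doses. Placental inactivation and maternal binding could vary over the day, so the lights-on fetuses might simply receive more. But I'm giving roughly 1.5 mg to a 30 g mouse, which should push corticosterone far above its natural peak and largely overwhelm both binding globulin and the placental enzyme. The usual one-tenth ratio won't hold, and both groups should be heavily exposed. For transfer alone to explain an effect at one time and none at the other, I'd need a large difference in exposure or a sharp response threshold. A modest rhythm in an overwhelmed barrier seems unlikely to supply that.

I also wonder whether the hormone lingers long enough to erase the timing contrast. Absorption from subcutaneous PEG may last hours, but corticosterone clears quickly, so schedules twelve hours apart should still give distinct peaks. Overlap would tend to shrink a difference between groups, so it wouldn't explain the one I see.

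Then there is the injection itself, since my controls are undisturbed and lights-on handling interrupts rest. Both treated groups get the same needle and vehicle, and the corticosterone released by handling should be small beside this dose. Brief disturbance would have to cause the lasting phenotype on its own, and only at lights-on. I think that less likely than a steroid effect, although vehicle groups at both times would be needed to exclude it.

Provided the two treated groups differ when compared directly, I would conclude that timing matters: the same high maternal dose given out of phase with the natural rhythm alters sons' anxiety-like behaviour and hormone feedback more than it does in phase. I wouldn't claim that lights-off dosing is harmless or that a fetal clock is responsible, since the effect could also run through maternal rhythms or care. To claim different fetal sensitivity at equal exposure, I'd need fetal corticosterone time courses after each injection.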